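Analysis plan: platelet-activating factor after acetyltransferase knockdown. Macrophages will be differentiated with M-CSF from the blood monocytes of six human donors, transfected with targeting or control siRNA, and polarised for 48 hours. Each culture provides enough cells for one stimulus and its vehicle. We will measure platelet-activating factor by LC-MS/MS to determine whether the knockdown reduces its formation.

We will stimulate with A23187 at 2.5 µM for 15 minutes and compare protein-normalised amounts within donors. Ionophore can be a weak trigger in polarised mouse bone marrow-derived macrophages, where sterile-filtered Staphylococcus aureus-conditioned medium (1% v/v, 3 hours) is the better default for broad cyclooxygenase and lipoxygenase profiling. Our cells are human, however, and ionophore raises platelet-activating factor in human macrophages, so the usual stimulus stands. Because laboratories report mixed results with these stimuli, we will confirm a rise over vehicle in the first donor's control cells.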